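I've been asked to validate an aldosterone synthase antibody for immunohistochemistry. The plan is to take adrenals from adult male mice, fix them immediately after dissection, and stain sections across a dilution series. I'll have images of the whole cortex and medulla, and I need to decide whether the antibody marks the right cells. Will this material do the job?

The staining in these sections will come from enzyme that the mouse made while alive, preserved in place by fixation. What I need from the tissue is therefore an existing supply of aldosterone synthase, and the male zona glomerulosa has that.

Sex would affect my choice if I were keeping adrenal fragments alive and trying to induce Cyp11b2 with potassium. Moving from 3 to 5 mM for 90 minutes roughly doubles the mRNA in female fragments, with no detectable induction in those from males. But my glands go directly into fixative. They never have to respond to anything outside the animal, so I have no reason to replace them or add a stimulation pilot.

I'll do the ordinary validation. I'll look for staining in glomerulosa cells beneath the capsule, and check that the fasciculata, which contains the closely related Cyp11b1 enzyme, stays negative. A section without primary antibody will reveal background from the detection reagents. The male adrenals are suitable, and I'll use them as planned.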